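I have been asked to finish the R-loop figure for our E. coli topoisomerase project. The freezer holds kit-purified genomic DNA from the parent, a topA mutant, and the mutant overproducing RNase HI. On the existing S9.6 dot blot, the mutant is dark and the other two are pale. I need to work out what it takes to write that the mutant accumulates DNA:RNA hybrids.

The rescue is tempting, but S9.6 also binds double-stranded RNA, which can survive the kit's RNase A. That RNA can itself rise in the mutant and fall with extra RNase HI, giving exactly this picture.

I will take two 300 ng aliquots per strain, add 2 units of RNase III to both to destroy double-stranded RNA, and add RNase H to one. After three hours at 37°C, I will clean them up and blot equal amounts together. The double digest should be almost blank. Only the difference within each pair goes into my figure as hybrid.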